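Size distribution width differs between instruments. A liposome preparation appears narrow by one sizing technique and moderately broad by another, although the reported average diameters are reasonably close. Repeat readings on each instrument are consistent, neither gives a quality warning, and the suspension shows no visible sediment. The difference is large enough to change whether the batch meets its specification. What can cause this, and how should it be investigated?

The likeliest cause is that the instruments weight particles and define width differently. Dynamic light scattering (DLS) weights by intensity, so a few large vesicles broaden the result, while nanoparticle tracking analysis (NTA) counts particles. DLS polydispersity index (PDI) is also a relative variance of diffusion coefficients, so a value of 0.1 corresponds to roughly 30% spread in size.

If those are your techniques, start by comparing PDI with the variance over mean squared of the number-weighted NTA distribution, fitted by iterative maximum likelihood. Converting NTA to intensity with a hollow sphere model at 90° can make broad liposomes look uniform, probably by suppressing both tails, so undo any such conversion. At other angles, try both weightings on several batches before choosing. Avoid converting DLS results to number, which magnifies errors.

If a gap remains, look for a sparse population of aggregates by remeasuring after a brief, gentle spin. A sharp fall in width points to the preparation. Next, check for missed small vesicles by increasing the detection sensitivity, and for analysis artefacts by running 100 nm beads and a two-size mixture on both instruments. Use the same liposome aliquot and filtered, iso-osmotic buffer throughout, at two or three dilutions to expose concentration effects. Field-flow fractionation or cryo-electron microscopy can settle a persistent disagreement.

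Judge the batch, untreated, by the method for which its specification was established. If none is named, define the technique, settings and width measure using batches of known quality before deciding on this one.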